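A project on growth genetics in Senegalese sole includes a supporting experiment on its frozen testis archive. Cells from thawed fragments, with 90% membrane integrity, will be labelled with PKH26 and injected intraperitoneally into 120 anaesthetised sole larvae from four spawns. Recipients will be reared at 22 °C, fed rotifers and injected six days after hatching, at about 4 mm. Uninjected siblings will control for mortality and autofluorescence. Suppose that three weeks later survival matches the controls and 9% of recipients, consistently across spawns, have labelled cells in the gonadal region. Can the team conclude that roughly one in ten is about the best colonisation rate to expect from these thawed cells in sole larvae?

I have about 11 positive fish if all 120 survive to scoring, and fewer otherwise. That puts the 95% interval at roughly 5 to 16% at best. Each spawn contributes only two or three positives, so their agreement is weak evidence of a fixed rate. Still, one in ten is a fair estimate for this protocol. To call it the best achievable, I need the untested conditions to have comparatively small effects.

Gross freezing damage seems a poor explanation for the low rate. Membrane integrity does not prove stem cell function, but going from 90% to 100% adds only about a ninth more intact cells. Matching survival argues against injection selectively killing colonised fish, and the siblings cover autofluorescence. PKH26 halves with each division, but spermatogonia should divide few enough times in three weeks to remain visible. Label in macrophages or somatic cells would, if anything, inflate the count.

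Recipient age could matter much more. Injected germ cells have to follow the host's homing signals and enter the developing gonad before somatic cells close it off. In fish, that receptive period is short, and as I recall it, colonisation in marine larvae can change severalfold over a few days or a millimetre or two of growth. Sole at 22 °C develop quickly, approaching metamorphosis in their second week. I do not know where the optimum lies, and six days could be on either side of it. All four spawns were injected at that same age, so they would agree just as well if the timing were poor. Cell dose and the spermatogonial fraction were not varied either, and most cells in a mature testis cannot colonise at all.

So no, treating one in ten as a ceiling carries a substantial risk of underrating the archive. I would report 9% as the rate of labelled cells in the gonadal region for six-day, 4 mm recipients under this protocol, and compare earlier and later injections, using one cell preparation and dose, before making any claim about the best rate.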